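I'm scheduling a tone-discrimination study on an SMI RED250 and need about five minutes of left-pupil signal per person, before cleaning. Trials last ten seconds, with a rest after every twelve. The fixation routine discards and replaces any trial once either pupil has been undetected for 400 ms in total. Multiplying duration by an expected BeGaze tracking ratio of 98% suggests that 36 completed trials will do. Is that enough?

That multiplication relies on a score that overlooks some missing time. SMI's ratio ignores losses labelled as blinks, apparently however long they last, so a highly rated trial can lack a third of one eye's signal.

For that to upset your schedule, though, trials with substantial gaps would have to reach the finished dataset. Your fixation routine allows only about one ordinary blink's worth of absence, whether it comes at once or in pieces. In recordings so clean, the ratio is close to true coverage.

Your estimate of roughly 350 seconds is sound and comfortably exceeds 300. Schedule the 36 completed trials in three blocks.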